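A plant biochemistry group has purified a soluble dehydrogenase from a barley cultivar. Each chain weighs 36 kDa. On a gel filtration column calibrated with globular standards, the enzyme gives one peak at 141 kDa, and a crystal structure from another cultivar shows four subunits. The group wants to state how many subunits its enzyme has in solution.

Gel filtration sorts particles by hydrodynamic radius, R. For a given shape, mass scales as R³, so calibration returns approximately:

apparent mass = true mass × (R/R₀)³,

where R₀ is the radius of an equally heavy particle shaped like the standards. A 10% difference in radius thus shifts the answer by about 30%. Dilution on the column can also cause dissociation, and rapidly exchanging species merge into one peak. A 216 kDa hexamer could therefore elute near the tetramer's 144 kDa.

The crystal cannot settle this, because it describes another variant, and one cysteine can change an assembly. Align the two sequences and run SDS-PAGE with and without reductant. If disulfide-linked dimers appear, compare native masses with and without DTT.

Next, remove R from the problem. Weigh individual species by native mass spectrometry at several concentrations within 0.2–40 µM, and by mass photometry near 100 nM. Divide those masses by 36 kDa, checking agreement where concentrations are comparable. Report each species with its concentration, buffer, redox state and variant. Until then, four subunits is provisional.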